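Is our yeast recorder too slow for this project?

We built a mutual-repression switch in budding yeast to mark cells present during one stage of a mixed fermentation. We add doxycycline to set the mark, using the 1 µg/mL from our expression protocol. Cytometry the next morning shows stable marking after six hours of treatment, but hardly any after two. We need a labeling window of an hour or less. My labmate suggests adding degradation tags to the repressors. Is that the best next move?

Hold off on cloning, because six hours is so far only the answer at 1 µg/mL. An expression protocol uses enough drug to work when it is present all day. A brief exposure may need much more, probably because the repressor must be inactivated quickly and almost completely. In a toggle, a fivefold increase can make the difference between hours and roughly thirty minutes. The evidence for that is limited and bacterial, so test it in your yeast as follows.

1. Decide what fraction of cells must be marked for the project to work.

2. Treat cultures with 1, 2.5, 5 and 10 µg/mL. At every dose, take samples at 15, 30 and 60 minutes, plus six hours as a positive control. This is the step that matters most. Merely doubling the dose could leave you below the threshold and convince you that concentration is irrelevant.

3. Compare growth with untreated and solvent controls, and drop doses that impair it.

4. Wash each sample twice and allow several doublings without drug. Do the same with a strain missing the feedback repressor. If that strain stays fluorescent, retained doxycycline or reporter could be passing for memory.

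5. Gate on uninduced cells and count the fraction above the gate. Marked cells can be several times dimmer than continuously treated ones.

6. Read off the shortest adequate exposure at each dose. Go higher until the benefit levels off or toxicity appears, then add time points near the boundary. The fraction may level off well short of 100%.

7. Confirm that the mark survives for as long as you need under fermentation conditions.

Report dose, exposure, marked fraction and time since washing as one result. Since you add the drug yourselves, you can adopt any dose the mixed culture tolerates. If none gives a one-hour window, redesign becomes reasonable.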